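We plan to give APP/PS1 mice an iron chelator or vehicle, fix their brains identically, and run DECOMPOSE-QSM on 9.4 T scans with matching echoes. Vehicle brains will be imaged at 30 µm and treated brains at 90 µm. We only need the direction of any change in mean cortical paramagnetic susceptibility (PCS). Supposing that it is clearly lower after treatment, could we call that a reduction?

Best answer. Your groups have unequal voxel sizes, and that can move a fitted split between opposing sources when some are too small to resolve. In fixed plaque-bearing mouse cortex, stepping from 30 to 90 µm increases PCS while reducing diamagnetic magnitude, probably by diluting plaques and undersampling their fields. The coarser group can therefore seem to have gained iron.

For that to explain a result, the coarser group must come out higher. Yours is the treated group, and you are supposing that it comes out lower. The bias may well be present, but provided that it runs the same way in your APP/PS1 scans as in other amyloid models, it would be hiding part of the decrease rather than creating it.

So yes, run your usual comparison with one value per mouse. Given that outcome, report that cortical PCS is lower with the chelator, stating the scan settings as you normally would.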